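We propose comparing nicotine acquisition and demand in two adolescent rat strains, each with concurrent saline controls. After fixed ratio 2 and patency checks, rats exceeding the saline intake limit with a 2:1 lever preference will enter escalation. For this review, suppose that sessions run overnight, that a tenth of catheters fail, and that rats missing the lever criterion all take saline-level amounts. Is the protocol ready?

I paused at the removal of animals after one early assessment, since that can mistake slow learners for incapable ones. In nicotine work, the error arises when rats take substantial drug without favouring the active lever. Some discriminate during escalation, probably because random pressing becomes unprofitable, so dropping them can exaggerate a strain difference.

That requires failures with intake above the saline level, and on your terms there are none. Your failing rats show no sign of taking nicotine for its own sake, and reassessing them would add little.

I recommend proceeding as written. Exclude catheter failures, classify after ratio 2, count the low-intake rats as non-acquirers, and advance those meeting both criteria.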